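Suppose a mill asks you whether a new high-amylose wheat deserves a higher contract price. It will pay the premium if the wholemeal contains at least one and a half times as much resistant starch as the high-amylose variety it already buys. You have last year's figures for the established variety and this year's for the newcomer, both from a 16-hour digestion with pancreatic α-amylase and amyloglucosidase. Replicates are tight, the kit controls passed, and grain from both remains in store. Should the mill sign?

You will want to divide one figure by the other. First ask which lot of α-amylase produced each. Changing that lot alone, even at the same labelled activity, can double a wheat wholemeal reading while kit controls and purified starch barely move. Worse, flours shift by different factors, so the effect need not cancel in a ratio, even within one run. The mill could be paying for a property of your enzyme.

So start again from the stored grain. Record the enzyme's own lot number and reserve enough for the job. Mill at least three biological replicates per variety identically, assay them together, and express the results on a dry-weight basis. Every run gets kit controls plus stored aliquots of normal and high-amylose reference wholemeals.

Now comes the step that decides the contract. Repeat the comparison with a second lot, keeping every other reagent the same. If both lots support a ratio of at least 1.5, you have grounds for the premium. If only one does, report both ratios and tell the mill that its condition has not been established.

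Can you rescue last year's figures? Only if their lot is known and still available. Test identical flours with both lots over several runs. For each flour, calculate ln(new-lot result / old-lot result) per run, then exponentiate the mean and its confidence limits. That gives the lot factor. A common correction is justified only when factors agree across flours. Otherwise, rely on retained samples reassayed together.

To explore a disagreement, digest starch purified from the same grain with both lots. If the starch agrees while the wholemeal does not, suspect the flour matrix, although the mechanism is unproven. You cannot substitute the starch value for the flour value.

The evidence here is narrow. It does not tell us how often lots differ, how large the shift can get, or which lot is right.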